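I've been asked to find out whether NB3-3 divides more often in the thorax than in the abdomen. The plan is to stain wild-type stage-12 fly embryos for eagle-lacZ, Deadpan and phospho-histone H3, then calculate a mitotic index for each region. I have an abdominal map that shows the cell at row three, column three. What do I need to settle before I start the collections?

I need Msh in the stain before anything else. My map shows four Eagle-positive neuroblasts, but thoracic hemisegments contain five, and row three, column three belongs there to the extra, Msh-positive cell. Following the map, I would credit its mitoses to NB3-3 and might report a regional difference that is really a difference between lineages.

So I'll skip NB6-4 and NB7-3 at the back and look for the Eagle-positive neuroblast lacking Msh, which in the thorax is just lateral to the extra one. That is the cell whose mitoses I'll count.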